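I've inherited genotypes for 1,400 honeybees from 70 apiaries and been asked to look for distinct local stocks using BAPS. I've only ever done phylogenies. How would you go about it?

I'd cluster first and estimate admixture second. BAPS groups bees by allele frequencies rather than building a tree, so relatives can masquerade as stocks. Keep one worker per colony, screening for kinship if records are missing, and drop haploid drones and samples missing over 10% of calls.

Load a GENEPOP file arranged by apiary and cluster groups, then individuals, with maximum K at 10, 20 and 30, five times each. With many bees, a low maximum starts the search coarsely and can miss small stocks. If individuals give a lower log marginal likelihood than apiaries, raise their maximum into the hundreds until the score catches up and stops improving. Take the highest scoring result into admixture, using 100 iterations and 200 reference individuals.

Believe clusters that recur, span several beekeepers and show up in a PCA. Include subspecies references and ask about queen purchases, since an apparent local stock may just share a supplier. If most bees are hybrids, use STRUCTURE instead.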